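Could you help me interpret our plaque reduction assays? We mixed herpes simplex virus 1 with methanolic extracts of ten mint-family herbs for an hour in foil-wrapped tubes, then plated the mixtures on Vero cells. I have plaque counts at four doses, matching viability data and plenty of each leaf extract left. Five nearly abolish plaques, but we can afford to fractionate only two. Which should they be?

Plaque counts alone cannot decide this. Green extracts usually carry pheophorbide A, a chlorophyll derivative so potent against enveloped viruses that traces could explain all your missing plaques, despite the foil.

Measure its mass fraction in every extract using HPLC at 650 nm and an authentic standard. Put a closely spaced dilution series of the pure pigment through your plaque protocol on three separate days, keeping the lighting identical. Express protection as 1 − (treated plaques / control plaques), and fit P(c) = c^h / (EC50^h + c^h), with h as the slope.

Multiply each extract's dose in the pre-incubation tube by its mass fraction to get c. Subtract P(c) from observed protection. Use non-toxic doses, diluting whenever the pigment alone should remove nearly every plaque, since saturation conceals other actives.

Among extracts exceeding 80% protection, take the two with the largest remainders that clear both counting and prediction error. Those remainders could still be tannins. Reports on the pigment are mixed, so check that your standard actually reduces plaques at the concentrations your herbs deliver.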